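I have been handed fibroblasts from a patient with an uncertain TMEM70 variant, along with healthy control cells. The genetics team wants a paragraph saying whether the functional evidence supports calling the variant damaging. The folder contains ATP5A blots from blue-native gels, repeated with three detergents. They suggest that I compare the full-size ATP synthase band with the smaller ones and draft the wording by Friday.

My verdict depends on whether any free F1 existed in the cells. Coomassie G-250 can itself pull F1 off Fo, and all three detergent conditions contained it. The effect is documented only qualitatively and may differ between samples, so I cannot subtract it. I need high-resolution clear-native PAGE as my primary evidence.

I'll extract both lines at the same dodecyl maltoside (DDM) to protein ratio, add glycerol and Ponceau S, and load 5–10 µg on a 3–12% gel at 4°C. Nothing will contain Coomassie. My cathode buffer will be 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM, and my anode buffer 50 mM bis-tris-HCl, both near pH 7.0.

Then I'll divide ATP5A signal near 610 kDa by the lane total, confirming that band with anti-ATP8. Healthy cells should show hardly any F1 near 390 kDa. I'll also run one extract both ways, since F1 seen only with dye suggests an artefact. The paragraph must wait for these semi-quantitative results.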